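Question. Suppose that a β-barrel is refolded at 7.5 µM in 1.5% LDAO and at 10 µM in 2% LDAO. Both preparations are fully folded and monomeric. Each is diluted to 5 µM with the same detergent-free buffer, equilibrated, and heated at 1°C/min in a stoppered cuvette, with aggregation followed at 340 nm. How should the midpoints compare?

Model answer. The preparations share a ratio but differ in strength, which can matter when two components have opposing effects that don't cancel. For a barrel in LDAO, raising protein and detergent together can raise the aggregation midpoint, possibly because additional micelles keep partly unfolded molecules apart. Raising protein alone can lower it.

Such a shift, however, requires the concentrations to differ during heating. Diluting the first preparation 1.5-fold and the second twofold brings both to 5 µM protein in 1% LDAO. Neither carries oligomers over from refolding, and the heating rate is shared. Protein concentration, detergent concentration and rate are therefore all fixed, as a direct comparison requires. Run the scans as described, and expect the midpoints to agree within the usual scatter between refoldings.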